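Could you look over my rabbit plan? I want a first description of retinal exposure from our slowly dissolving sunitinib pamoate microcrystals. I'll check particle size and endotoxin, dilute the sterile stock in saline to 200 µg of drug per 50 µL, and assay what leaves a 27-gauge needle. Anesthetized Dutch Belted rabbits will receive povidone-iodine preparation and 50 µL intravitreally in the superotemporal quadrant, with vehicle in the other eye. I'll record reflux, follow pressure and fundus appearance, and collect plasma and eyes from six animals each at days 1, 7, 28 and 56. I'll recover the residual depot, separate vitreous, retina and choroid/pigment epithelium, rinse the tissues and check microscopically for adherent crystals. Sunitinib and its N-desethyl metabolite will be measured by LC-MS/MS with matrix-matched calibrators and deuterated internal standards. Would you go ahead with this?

A 200 µg dose in roughly 1.5 mL of rabbit vitreous would give about 130 µg/mL if it all dissolved. A poorly soluble pamoate should stay well below that, so dissolution will probably govern exposure. Dissolved small molecules generally leave the vitreous over hours, making days 1 through 56 a sensible span for a depot lasting weeks. If the crystals run out early, residual depot recovery will reveal it, which is useful information in a first description.

Delivery could fail through settling or needle blockage, but 4 mg/mL is a dilute suspension, and the roughly 200 µm bore is much wider than typical microcrystals. Particle sizing, assaying the expelled dose and recording reflux cover these losses. The injection adds only about three percent to vitreous volume, so any pressure rise should be brief and is already monitored.

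Carryover is the largest numerical threat. Just 0.1 percent of the dose on roughly 50 mg of retina would read as 4 µg/g, enough to rival true uptake. However, those 200 ng would amount to a few hundred crystals if each were about 10 µm across. Removing the depot, rinsing and inspecting microscopically should catch contamination on that scale.

Melanin will probably retain sunitinib and keep pigmented tissue concentrations high after free drug has fallen. Separating retina from choroid and pigment epithelium addresses this, and pigmented rabbits make the distribution more relevant. The results will describe total tissue drug, which suits the stated aim. Matrix effects and sunitinib's reversible isomerization in light belong to ordinary assay validation, supported here by matched calibrators and deuterated standards. Transfer to the vehicle eye should be negligible because the dose is only about 0.1 mg/kg, released slowly, and plasma is being measured.

None of these risks appears large enough, after the checks already included, to justify altering the design. It is reasonable to be fairly confident of a useful first description of retinal exposure, so the study should go ahead as planned.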